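An assay that responds to more than its target reports too much target. Two things I've been reading seem to share this logic.

Ordinary qPCR can make several kinds of mouse thymus cell appear to express a supposedly restricted transgene. It cannot distinguish the coding message from opposite-strand RNA, which may explain the unexpected positives, although that remains unproven.

Weighing a calcium precipitate overstates the alginate in a mild seaweed extract, because other polysaccharides and solids land in the pellet too. It takes an analysis of the constituent sugars to show how much really is alginate.

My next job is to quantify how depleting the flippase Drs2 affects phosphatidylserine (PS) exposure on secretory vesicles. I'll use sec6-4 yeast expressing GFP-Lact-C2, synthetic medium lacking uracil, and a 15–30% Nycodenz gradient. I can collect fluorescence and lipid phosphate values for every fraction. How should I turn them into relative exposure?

I, too, would be naming a sum after one part, and any surplus would pass for that part. With fluorescence in place of PCR product or pellet, I'd overestimate the surviving PS and might dismiss Drs2 as unimportant.

These vesicles do have PS-independent fluorescence, which varies with medium and may reach two-thirds of normal in mine. Its origin is unknown, so I can't assay the culprit separately. Instead I'll grow PS-free sec6-4 cho1Δ with the probe alongside, giving every culture the same medium and 1 mM ethanolamine. From peak fluorescence per phospholipid, I'll calculate (depleted − PS-free)/(parent − PS-free) for each preparation.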